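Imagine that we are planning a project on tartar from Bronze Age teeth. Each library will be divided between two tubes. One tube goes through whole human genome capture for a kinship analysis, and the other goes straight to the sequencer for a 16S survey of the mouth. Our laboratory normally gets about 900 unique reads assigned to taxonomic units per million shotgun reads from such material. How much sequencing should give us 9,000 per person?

Divide the target by your usual yield: 9,000 over 900 gives ten million reads per person. When would that calculation be unsafe? It would be unsafe if the microbial reads came from a human-captured calculus library, because that workflow roughly halves the share of apparent 16S reads that get assigned. But follow our tubes. The one supplying the survey never enters the capture workflow, and nothing done to its partner can change it. Ordinary shotgun yields apply, so we order ten million reads each and analyse them as usual.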